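Cells respond to being prepared, and that response can pass for their normal biology. Freshly fragmented mouse intestinal organoids, for example, establish poorly in a dose of interferon gamma that they tolerate after 90 minutes of rest. Through an unknown interaction, recent injury makes the cytokine look like a growth inhibitor.

Likewise, stem-cell-derived brain endothelial cells form a weakened barrier when replated without a drug that aids attachment. Supporting cells called pericytes repair the deficit and get credit for inducing the barrier. Both experiments end up measuring damage from passaging.

Worked case.

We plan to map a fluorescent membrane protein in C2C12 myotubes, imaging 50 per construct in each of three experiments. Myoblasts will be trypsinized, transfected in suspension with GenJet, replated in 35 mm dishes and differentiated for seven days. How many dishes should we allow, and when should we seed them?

Dish numbers depend on how well newly dissociated cells perform, and such cells often underperform. Here fusion is at risk, as establishment and barrier strength were above. Suspension transfection leaves only a few small, dim myotubes, possibly through stress from detachment and polymer. Extra dishes would merely supply more stunted specimens, and heavier seeding does not help.

Schedule an attached transfection instead. Seed 300,000 cells about 36 hours ahead to reach 95% confluence. Cover them with 200 µL serum-free DMEM and add complexes formed in another 200 µL from 2 µg DNA and 8 µL GenJet. Add 2 mL growth medium after 20 minutes, and begin differentiation 3.5 hours later. Count usable myotubes in one such dish on day 7, and set the dish number from that.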